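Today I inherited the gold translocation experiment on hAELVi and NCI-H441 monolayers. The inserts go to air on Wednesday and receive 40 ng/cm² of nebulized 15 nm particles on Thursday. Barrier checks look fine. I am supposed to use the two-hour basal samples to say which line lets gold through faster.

By Thursday, one line could be under severalfold more liquid. Its gold would be more dilute and farther from the cells, making transport look slow.

I will pipette unrinsed spares just before dosing, calculate depth in µm as 10 × µL / cm², and add the nebulizer's contribution. Anything below 10 µm needs imaging or an upper bound.

At two and 24 hours, I will assay surface rinses, cells and basal medium separately. Gold lingering in deeper liquid before catching up would only suggest the cause, so I would repeat at equal depths, rechecking the barriers.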